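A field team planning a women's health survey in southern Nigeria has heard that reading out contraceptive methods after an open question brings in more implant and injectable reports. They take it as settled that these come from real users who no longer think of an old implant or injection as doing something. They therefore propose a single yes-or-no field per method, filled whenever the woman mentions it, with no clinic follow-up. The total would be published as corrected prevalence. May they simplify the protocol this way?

Do not merge the answers or drop the follow-up. At selected sites in Nigeria, DRC, Ghana and Kenya, prompting usually raises reported modern use by a few percentage points and can roughly double implant and injectable reports. Overlooked real use is only one possible explanation. Agreeableness, recall of past use or interviewer effects could also produce the rise, and a merged field leaves no way to investigate.

1. Pilot locally. Results differ between labs, and some see no modern gain.
2. Begin with, "Between now and the last one month, did you or your partner do anything or try in any way to delay or avoid getting pregnant?" Record the methods volunteered, since these provide the benchmark.
3. Describe in detail and ask about every other method. Allow extra time and include women who denied use, since they are among those who could change the estimate.
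4. Store prompted answers in their own fields, so that prompt-only reports remain identifiable.
5. With consent, check both volunteered and prompt-only implant and injectable reports against clinic records. For each group, divide confirmed reports by reports checked. Records are imperfect, so the comparison between groups matters most. Similar rates point to real missed use of these two methods. A much lower prompt-only rate suggests overreporting, although covert use may be harder to confirm.
6. Tabulate modern-only, traditional-only, concurrent use and nonuse. Withdrawal and periodic abstinence are traditional, while lactational amenorrhea and standard days are modern.
7. Calculate prevalence once using each woman's most effective method and once counting every method. The first rule treats concurrent users as modern only, so a modern lead in gains can vanish or reverse under the second.

If a gain survives the checks, prompt for every method in the main survey. Publish the spontaneous and prompted estimates side by side, and label neither as corrected prevalence.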